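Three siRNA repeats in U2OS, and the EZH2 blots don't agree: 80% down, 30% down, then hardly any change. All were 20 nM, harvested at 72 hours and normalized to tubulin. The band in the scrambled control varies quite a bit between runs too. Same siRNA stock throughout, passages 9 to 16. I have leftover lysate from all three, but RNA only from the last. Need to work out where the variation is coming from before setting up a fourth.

My best bet is variable transfection, driven by cell density or condition, but the shifting control means you should rule out the blot first. Rerun all three pairs on one gel, with a twofold dilution series of one scrambled lysate, and normalize to total protein. If the knockdowns now agree, the blotting was responsible.

Meanwhile, run EZH2 qPCR on the third experiment's RNA. Little mRNA loss points to delivery or the siRNA, while a drop of 70% or more points to the blot or lingering protein.

- Delivery may have varied with confluence or ageing reagent. Thaw early cells, seed a counted number and transfect at 30 to 50% confluence.
- Growth state may be shifting your baseline. EZH2 tracks proliferation, so crowded controls lose it and mask knockdown. Probe the lysates for cyclin A, and harvest below about 80% confluence next time.
- Saturated tubulin or uneven transfer may be distorting the ratios. Load within the linear range of your dilution series.
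- The siRNA may have degraded, which would fit the steady decline. Use a fresh stock in single-use aliquots.

For the fourth, compare old and fresh siRNA alongside a proven positive control siRNA, saving RNA and protein. If only the old stock fails, discard it. If all three fail, replace the transfection reagent and reoptimize.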